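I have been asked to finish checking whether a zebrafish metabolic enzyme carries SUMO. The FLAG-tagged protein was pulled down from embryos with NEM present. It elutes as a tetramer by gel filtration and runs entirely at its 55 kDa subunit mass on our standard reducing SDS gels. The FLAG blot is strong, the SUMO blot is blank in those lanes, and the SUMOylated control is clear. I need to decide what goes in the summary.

Could the tetramer be hiding SUMO from the antibody? That concern arises when an oligomer survives SDS and reaches the membrane still assembled, in which case prolonged incubation in 2× SDS loading buffer is needed to release monomers. This enzyme already runs entirely as monomer, so our ordinary preparation has taken it apart. Extra heating would only risk damaging it. I will read the blot as usual, including the region around 70–75 kDa where a singly modified subunit should run, and report that SUMOylation was not detected under these conditions.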